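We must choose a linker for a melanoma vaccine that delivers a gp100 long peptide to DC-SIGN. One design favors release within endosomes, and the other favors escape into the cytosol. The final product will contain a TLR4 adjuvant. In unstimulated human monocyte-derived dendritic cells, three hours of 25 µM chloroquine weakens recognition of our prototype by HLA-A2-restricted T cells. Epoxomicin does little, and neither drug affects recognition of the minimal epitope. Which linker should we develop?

The choice depends on the processing route, so consider how the signal arises.

As a rough model, the number of displayed complexes is C = M × f, where M is surface HLA-A2 and f is the fraction carrying the epitope. The T cell response rises with C and then plateaus. Processing supplies little peptide, so a fall in either M or f weakens the response. Abundant minimal epitope probably puts C on the plateau, where a fall in M goes unseen.

Chloroquine can itself lower M at your dose and duration. Your pattern could therefore arise with processing intact. Evidence for this loss is limited, and it might explain little or all of the inhibition. The steps follow from this.

1. Measure M. Stain HLA-A2 after each drug, matching the assay's dose, duration and activation state. For each donor, calculate (drug fluorescence − background)/(vehicle fluorescence − background).
2. Leave the plateau. Dilute the minimal epitope until its response matches the prototype's, then compare drug with vehicle. If M fell, call the response chloroquine-sensitive and leave the cause open.
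3. Probe f with drugs that preserve M and viability. Try 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor separately, from 30 minutes before a three-hour antigen pulse until its end.
4. Allow the source of f to change. TLR4 signaling can make presentation of the same antigen proteasome-dependent, although this needs testing for each construct. Run everything with and without 100 ng/ml LPS added with antigen. Overnight pretreatment would deplete DC-SIGN.
5. Measure before reversible inhibition fades. Stain CD107a/b after 45 minutes of coculture following washout, and also collect overnight interferon-γ to catch enhancement by LPS.
6. If both proteasome inhibitors reduce presentation, confirm the cytosolic route by TAP blockade.

Because your product includes a TLR4 adjuvant, prioritize the linker using the stimulated arm, then verify it in the final formulation.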